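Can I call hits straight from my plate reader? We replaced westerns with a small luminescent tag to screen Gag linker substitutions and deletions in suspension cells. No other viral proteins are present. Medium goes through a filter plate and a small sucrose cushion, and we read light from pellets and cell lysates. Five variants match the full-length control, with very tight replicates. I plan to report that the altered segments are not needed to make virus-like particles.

Those five need electron microscopy first. Your reader detects tagged protein in the pellet, whatever structure it belongs to. A variant that cannot build shells may still be shed in quantity, probably on vesicles or membrane scraps that get through both filter and cushion. That material could give bright, reproducible wells. Little is known about how often this happens, so test each hit.

Keep 100 × (variant pellet/lysate) / (full-length pellet/lysate) as your score for pelletable Gag release. Then transfect fresh, independent suspension cultures with the hits, tagged full-length Gag and empty vector. Fix at harvest, around two days later, and examine thin sections at the cell boundary, inside cells and between them.

A real hit shows spherical buds and free particles resembling the control's dense shells of about 100 nm. A bright well paired only with broad, dense stretches of membrane suggests failed assembly. In that case, image the pelleted material in case the sections missed something. Adding a protease-protection plate will not decide it, because vesicles can shield Gag too.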